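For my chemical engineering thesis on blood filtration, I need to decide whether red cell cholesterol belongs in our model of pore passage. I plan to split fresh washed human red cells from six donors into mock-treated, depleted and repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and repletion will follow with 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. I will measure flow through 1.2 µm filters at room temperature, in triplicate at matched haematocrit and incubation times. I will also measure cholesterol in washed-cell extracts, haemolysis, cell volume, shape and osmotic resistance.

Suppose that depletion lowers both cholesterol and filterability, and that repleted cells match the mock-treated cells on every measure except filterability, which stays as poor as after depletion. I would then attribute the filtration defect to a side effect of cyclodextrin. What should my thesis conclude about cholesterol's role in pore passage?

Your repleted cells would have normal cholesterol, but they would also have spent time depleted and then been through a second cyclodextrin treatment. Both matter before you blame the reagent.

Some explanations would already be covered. Normal volume, shape and osmotic resistance would argue against gross damage from either treatment, and the extracts would show that enough cholesterol had returned. But would it be arranged as before? Membrane lipids can form local domains with different mechanical properties, and cholesterol delivered by cyclodextrin need not rebuild the ones that were lost during depletion. None of your measurements could distinguish a restored membrane from one with the same content and a different organization. There is therefore a real risk that the rescue failed because it was incomplete.

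To check, label live cells from each portion with a non-lytic cholesterol probe and image them under identical conditions. Record how many domains there are and whether they lie on the curved rim or in the centre, since overall brightness would miss a rearrangement. If the repleted pattern differs from the mock pattern, organization remains a candidate cause, although subtler reagent damage is still possible.

Write that filterability stayed impaired despite restored cholesterol content, and leave cholesterol's role in pore passage open.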